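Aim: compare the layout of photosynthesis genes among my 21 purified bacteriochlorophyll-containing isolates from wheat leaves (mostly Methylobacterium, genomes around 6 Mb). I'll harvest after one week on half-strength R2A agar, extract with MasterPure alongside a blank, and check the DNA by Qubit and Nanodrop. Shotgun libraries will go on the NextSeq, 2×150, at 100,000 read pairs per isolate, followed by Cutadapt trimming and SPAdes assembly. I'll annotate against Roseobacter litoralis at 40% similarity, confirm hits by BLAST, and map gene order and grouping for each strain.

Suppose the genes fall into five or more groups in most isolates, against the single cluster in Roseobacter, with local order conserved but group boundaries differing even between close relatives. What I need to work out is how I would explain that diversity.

Before reaching for an evolutionary explanation, work out how much continuous sequence you will have. Your 100,000 pairs at 300 bases give 30 Mb, which is only fivefold coverage of a 6 Mb genome before trimming. At that depth, neighbouring reads often fail to overlap enough for SPAdes to join them, and the high GC content of Methylobacterium makes coverage less even. I would roughly expect thousands of contigs, mostly a few kilobases or shorter.

A photosynthesis gene cluster spans about 40 to 50 kb. It takes only four breaks to turn that into five groups, and your depth could easily produce a dozen or more. Genes within each contig would keep their true order, while the breaks would fall largely at random in each library. That gives exactly your pattern of conserved local order with different boundaries in close relatives. Qubit, Nanodrop and the blank say nothing about continuity, and BLAST confirms only what the genes are.

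The distant Roseobacter reference could also make you miss divergent genes and see false gaps. That is a smaller concern, since the core pigment and reaction-centre proteins are generally conserved enough for your threshold. Your isolates may truly keep their photosynthesis genes at more than one locus, but these assemblies would rarely distinguish that from fragmentation.

I would therefore read the diversity as mostly an assembly artefact. Mark the contig ends on your maps, and I expect most group boundaries will coincide with them. Count a boundary as real only where well-supported sequence continues into a substantial stretch of unrelated genes. Then resequence to roughly 50 to 100-fold coverage, or one to two million pairs per isolate, ideally adding long reads to close representative genomes. PCR across a few suspected joins would be a quick interim check. Only differences that survive this need explaining by rearrangement or gene transfer.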